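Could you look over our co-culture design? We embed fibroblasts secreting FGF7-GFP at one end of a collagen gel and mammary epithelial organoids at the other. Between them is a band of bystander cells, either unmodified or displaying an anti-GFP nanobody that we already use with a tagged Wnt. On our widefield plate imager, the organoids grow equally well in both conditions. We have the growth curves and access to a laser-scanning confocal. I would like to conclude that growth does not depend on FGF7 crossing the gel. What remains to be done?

You first need to show that the band removes FGF7. A nanobody that captures one tagged ligand can miss another with a compatible tag, as Morphotrap does with the worm FGF EGL-17::YPET. The cause is unknown, so your success with Wnt cannot settle this. An empty trap would give exactly your growth curves.

1. Image the band on the confocal. Look for GFP on bystanders nearest the source, compared with unmodified bystanders. Use gels with untagged ligand to establish autofluorescence. If capture is clear, keep the nanobody and go to step 5.
2. If it is absent, use the ligand's receptor. The isoform matters: FGF7 binds FGFR2b, so FGFR2c is no substitute.
3. Choose bystanders that normally accumulate no FGF7. Insert one copy of the receptor at a safe harbour, with a separately translated membrane marker. Leave the source cells unchanged.
4. Repeat the imaging. Proceed only if ligand collects on the band when the receptor is present. Inspect these cells too, because an intact receptor might signal or take up other FGFs from the medium.
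5. Measure depletion at the organoids. Outline their cells with a membrane marker and quantify background-subtracted GFP in z-projections. Match culture age and distance from the source, since distant cells receive less regardless of the sink. Compare conditions with a Mann–Whitney test, using one value per independent gel.
6. Score growth at a fixed endpoint, and read it alongside the measured depletion.

Expect a partial effect. In worms, a receptor sink misplaces only about half the target cells, and even those that arrive have less ligand. That fraction may not carry over to gels, so rely on your own measurements. Continued growth could mean that a little FGF7 is enough. To abolish dispersal, tether the ligand to the source cells' membranes, provided you can modify it and confirm that it remains active.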